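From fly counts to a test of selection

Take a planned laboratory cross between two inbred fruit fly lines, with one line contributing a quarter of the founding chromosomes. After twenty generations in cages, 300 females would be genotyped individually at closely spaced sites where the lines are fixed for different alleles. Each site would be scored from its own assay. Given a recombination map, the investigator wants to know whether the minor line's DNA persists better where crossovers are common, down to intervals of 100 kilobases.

Use the marker frequencies directly, and correlate them with recombination in the ordinary way. The justification follows from how each number arises.

At a given site, fly i carries g(i) copies of the minor line's allele, where g(i) is 0, 1 or 2. Only that line supplied the allele, so g(i) is also the number of copies inherited from it. For N flies, ancestry frequency is therefore p = Σg(i)/(2N), or the allele count divided by 600 at an autosomal site typed in everyone.

Had a program inferred ancestry tracts, the expected estimate would instead be pd + (1 − p)f, where d is the chance of detecting true minor-line ancestry and f is the chance of a false call. Both can depend on the program and its threshold. Inferred Neanderthal maps in Europeans agree only weakly at tens to hundreds of kilobases, which is why inferred maps warrant comparison scale by scale.

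Here neither tract-calling term enters. A marker in a short tract is read just as one in a long tract is. Compute p at every marker and carry out the planned analysis down to 100 kilobases.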